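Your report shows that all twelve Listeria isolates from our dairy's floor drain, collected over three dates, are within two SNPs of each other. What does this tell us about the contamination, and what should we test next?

The isolates are effectively one strain, most likely established in the drain or somewhere that drains into it. Repeated introduction from one source, such as raw milk, is also possible. Persistence is more convincing if the dates span months and several cleans. This alone doesn't show product contamination.

Before deep cleaning, sponge the surrounding floor cracks, connected drains, equipment legs, wheels, hoses and condensate trays, using neutralising buffer. Also sample food-contact surfaces at least three hours into production, plus incoming milk, and sequence any positives.

If this is Listeria monocytogenes and ready-to-eat product is exposed nearby, hold and test those lots. Other species still warrant corrective action.

Then dismantle, scrub and disinfect the drain, avoiding pressure hoses, which spread contamination. Repair damaged surfaces, obtain three consecutive negative rounds and continue weekly swabs for several months.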